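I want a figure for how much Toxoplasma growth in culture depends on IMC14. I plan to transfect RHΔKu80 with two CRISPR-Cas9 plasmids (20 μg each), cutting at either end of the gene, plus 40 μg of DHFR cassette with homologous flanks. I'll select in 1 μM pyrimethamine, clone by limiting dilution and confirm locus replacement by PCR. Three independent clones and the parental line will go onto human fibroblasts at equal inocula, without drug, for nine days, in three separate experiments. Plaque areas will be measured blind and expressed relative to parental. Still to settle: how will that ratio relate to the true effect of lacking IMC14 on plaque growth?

The first thing to follow is the excised IMC14 fragment. It could be degraded, diluted through division or inserted elsewhere, where a PCR of the original locus would miss it. To hide a phenotype, it would have to integrate intact and be adequately expressed. RHΔKu80 lacks the end-joining pathway responsible for most random integration, and pyrimethamine selects for the cassette rather than the fragment. Such rescue should be rare in one clone and very unlikely in three independent ones. An internal IMC14 amplicon in the confirmation PCR would exclude it cheaply.

Next, the edited parasites pass through selection and cloning, which leave behind cells that grow poorly. A severe defect could favor compensated survivors, but these would have to dominate all three lineages to give a consistent false answer. Nothing described suggests that, and using early passages limits the opportunity. The clones retain the DHFR cassette, but without drug any cost should be small beside a meaningful plaque defect.

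Finally, the parasites become plaques through repeated invasion, replication, egress and movement. Those that never establish a plaque drop out of the area measurement, so modest differences in viable inoculum mainly alter plaque number. RH plaques are large by nine days, and merging could distort their areas, but a sparse inoculum allows them to be measured individually.

The ratio should therefore be a fair estimate of the effect of lacking IMC14 on plaque growth, with no substantial bias expected in either direction. Agreeing clones at 0.7, for example, would mean plaques about 30% smaller in area, while a ratio near 1 would mean little or no dependence under these conditions. The figure describes cumulative nine-day plaque expansion and should not be read as the same percentage change in replication rate.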